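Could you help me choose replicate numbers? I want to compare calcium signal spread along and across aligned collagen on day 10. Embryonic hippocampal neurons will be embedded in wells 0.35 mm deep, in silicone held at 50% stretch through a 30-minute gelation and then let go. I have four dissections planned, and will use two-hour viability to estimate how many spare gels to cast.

Oxygen supply is the usual fear in long three-dimensional cultures, but your gels are thin enough to put that aside. My concern is that you compress a scaffold after it has closed around its cells. A formed scaffold can hand the load on to its contents, and the harm may surface well after an early inspection.

Your silicone will recoil against fully formed collagen, and you should expect most neurons to die by day 3, probably from that load. Most will still stain as live at two hours, so you would greatly overestimate your usable gels, and the spares would fail along with the rest.

Move the release ahead of setting before you fix any numbers. Let go after roughly five minutes at room temperature, when fibrils are just appearing, then finish with 30 minutes at 37 °C. That preserves survival even at 50%, although 30–40% aligns just as well. Estimate your spares from a pilot made this way, scored on day 3 or later beside unstretched gels.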